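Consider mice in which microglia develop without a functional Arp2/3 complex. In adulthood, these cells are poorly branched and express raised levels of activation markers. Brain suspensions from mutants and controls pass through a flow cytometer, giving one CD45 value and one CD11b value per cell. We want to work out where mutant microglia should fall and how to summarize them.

Each axis measures its own surface protein, so reactive morphology fixes neither coordinate. Activation markers can rise while CD45 stays low and CD11b falls. Because cells are affected unequally, one cloud can become two: CD11b-high with H cells and markedly CD11b-low with L cells.

A conventional gate then recovers only H out of H + L. It follows that we should select live, single, CD45-low cells lacking CD3, CD19, Ly6C and Ly6G before examining CD11b. Gate any two populations separately and calculate L/(H + L) per animal. Support for this pattern is limited, so verify both coordinates against controls.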